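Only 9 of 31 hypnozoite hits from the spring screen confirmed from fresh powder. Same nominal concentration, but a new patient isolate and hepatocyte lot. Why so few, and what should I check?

Most likely, many original hits were counting noise. With few hypnozoites per well, 29% confirmation from a single-point screen is unsurprising. I'd check in this order:

1. Revisit the spring data. Failures clustered near the cutoff, at plate edges or in wells with even 15 to 20% hepatocyte loss suggest false positives.
2. Compare reference compounds and DMSO counts between runs. Faster metabolism in the new hepatocytes could hide real activity, although ionophore controls may not reveal that. Isolate differences are also possible. If any failures now show host nuclei loss, retest them lower, since damaged hepatocytes can leave dying hypnozoites countable.
3. Run LC-MS on old stocks and new powders for identity, purity and concentration.

Then test the strongest failures in dose response, old stock beside fresh, on both hepatocyte lots with one isolate. Activity that follows the stock or lot identifies the cause. If nothing works, drop them and advance the nine.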